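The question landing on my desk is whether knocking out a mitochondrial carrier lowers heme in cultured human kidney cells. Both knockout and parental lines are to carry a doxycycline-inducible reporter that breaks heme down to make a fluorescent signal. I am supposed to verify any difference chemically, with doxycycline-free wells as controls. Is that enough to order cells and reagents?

Every well would contain the reporter, and leaky expression means untreated wells can still make its enzyme. In bacteria, such a sensor can leave a mutant short of heme relative to wild type, even uninduced, although it otherwise has extra. Perhaps human cells escape this, but chemistry on reporter lines cannot tell me.

I need both lines with empty vector, matched to the reporter cultures for medium, serum and harvest. I will order that pair too, assay heme chemically per milligram of protein throughout, and judge the carrier by the empty-vector knockout-to-parent ratio.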